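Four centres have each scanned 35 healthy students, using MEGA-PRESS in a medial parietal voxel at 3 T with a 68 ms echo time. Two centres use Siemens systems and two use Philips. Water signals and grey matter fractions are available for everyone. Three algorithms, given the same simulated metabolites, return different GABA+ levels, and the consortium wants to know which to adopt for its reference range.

Start from what generates the signal near 3 ppm:

data = G + M + X + noise.

G is GABA, M is co-edited macromolecule signal of similar size, and X is a feature of unsettled origin at 3.2 ppm, typically strongest on Siemens. The target is G + M. A metabolite-only model divides the same data into a GABA component C, a baseline B and a residual R. Ignoring noise,

C = G + M + X − B − R.

If B and R are both near zero, C must contain X. The neatest fit then carries an unwanted term that can vary between students. If C is constrained, X can remain in R, giving an uglier fit that follows individuals better. If B bulges beneath the peak, C loses wanted signal.

Residual size therefore cannot select the algorithm, and the decisive step is to look at C and B. Overlay mean data, components, baseline and residual for each vendor. Among existing fits, choose one with no spread across 3.2 ppm and no baseline rise at 3.0 ppm.

The equation also suggests giving M its own term. Preferably refit with a two-proton Gaussian at 3.0 ppm, 14 Hz in full width at half maximum, and add its amplitude to GABA's. Keep B stiff and confirm that neither component has taken up X. Gains tend to be small, and fitting simple Gaussian peaks works similarly well.

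Finally, G increases with grey matter fraction, and unrelated variation dilutes that relationship. Take water-referenced estimates without tissue correction, and remove centre effects for each algorithm:

scaled estimate = estimate × global median / that algorithm's median at that centre.

Calculate rank correlations with grey matter fraction, omitting bivariate outliers. Resample students with replacement to obtain intervals for the differences between algorithms, and distrust a clear loser. Where tissue fractions barely vary, rely on the overlays.

The correlation is indirect evidence of accuracy, and this account is inferred from fitted shapes. Repeat the checks for other regions, tuned settings or macromolecule-suppressed editing.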